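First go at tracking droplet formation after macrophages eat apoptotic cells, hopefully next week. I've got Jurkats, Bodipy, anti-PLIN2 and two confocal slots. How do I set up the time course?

I'd start with 0, 3, 6, 12 and 24 hours after washout, fixing everything so you can image in batches. Seed about 100,000 macrophages per coverslip in a 24-well plate the day before.

Treat the Jurkats with 1 µM staurosporine for 3 to 4 hours and wash well, or use UV to avoid drug carryover. Aim for mostly annexin V positive, PI negative cells. Label them beforehand with CellTrace Violet or similar so you can identify eaters. Feed at five per macrophage for 45 to 60 minutes, then wash three times with PBS and add fresh medium.

Include unfed macrophages at each time, since serum alone can make droplets, plus an overnight 200 µM oleate-BSA positive control and a secondary-only control.

Fix in 4% PFA for 15 minutes. Use 0.1% saponin for permeabilization and throughout the antibody steps, because methanol and Triton can strip droplets or PLIN2. Detect PLIN2 in far-red, then add Bodipy at 1 µg/mL for 20 minutes.

Use the first slot for controls and the 0, 6 and 24 hour samples, and the second for the full series at fixed settings. Take z-stacks and measure droplet area in 50 or more cells per condition. Dying Jurkats can contain droplets too, so count PLIN2-ringed spots outside the corpse label.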